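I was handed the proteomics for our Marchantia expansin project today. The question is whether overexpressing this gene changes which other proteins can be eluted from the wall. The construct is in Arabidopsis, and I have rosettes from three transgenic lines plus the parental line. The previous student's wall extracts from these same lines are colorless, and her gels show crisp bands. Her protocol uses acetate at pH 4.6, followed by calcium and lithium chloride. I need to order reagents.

Seeing Marchantia makes me think of browning. Its thalli darken badly during acidic wall isolation, despite ordinary phenolic totals and added dithiothreitol (DTT). For those, I would include 10 mM tris(2-carboxyethyl)phosphine, 20 mM DTT and polyvinylpolypyrrolidone before grinding, because gel filtration leaves the color behind in the sample.

Here, though, only the gene comes from Marchantia. I am grinding Arabidopsis, and these very lines already extract cleanly. I will order the usual reagents and follow her protocol unchanged, processing the parental plants alongside the transgenics.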